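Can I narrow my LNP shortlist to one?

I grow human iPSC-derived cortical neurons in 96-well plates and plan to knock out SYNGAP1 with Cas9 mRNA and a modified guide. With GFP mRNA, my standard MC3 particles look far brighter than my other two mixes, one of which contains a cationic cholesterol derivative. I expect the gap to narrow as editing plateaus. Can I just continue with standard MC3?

Best answer: Keep all three, because the gap could also flip. A plateau preserves order, but you are changing cargo too. Particles that excel with a short GFP transcript may do worse with long Cas9 mRNA plus guide, enough to overturn a roughly fourfold lead in the very same neurons. Too little has been tested to say how common this is.

Package your SYNGAP1 reagents in each mix, give equal total RNA to three or more wells apiece, and sequence the locus about two weeks later. Pick on mean indel fraction and cell health.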